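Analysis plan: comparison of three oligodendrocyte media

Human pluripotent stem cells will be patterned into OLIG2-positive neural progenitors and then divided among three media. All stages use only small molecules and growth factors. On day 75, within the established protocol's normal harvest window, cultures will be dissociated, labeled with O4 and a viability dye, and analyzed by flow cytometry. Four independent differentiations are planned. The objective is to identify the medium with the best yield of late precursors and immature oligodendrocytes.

O4 signal arises in these cultures when neural progenitors advance through the oligodendrocyte lineage and begin displaying sulfatide and related lipids on their surface. It therefore marks the stages we intend to collect.

The signal can become uncoupled from identity under forced Sox10 expression. In rat adipose stromal cells, that factor by itself yields dividing, O4-positive cells that remain incompletely converted, and cocktails must instead be judged by myelin-associated glycoprotein and branched morphology from three to four weeks onward. Our protocol introduces no transcription factor and follows normal developmental steps, so we will retain O4 as the primary outcome.

We will exclude debris, doublets and dead cells, then set the gate using an isotype control and undifferentiated cells. Purity will be 100 × O4-positive live singlets / all live singlets. Yield will be that fraction multiplied by the live cell harvest, divided by the number of progenitors plated.

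Media will be compared within each differentiation, with the differentiation as the unit of replication. We will select on mean yield and report purity and confidence intervals alongside it.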